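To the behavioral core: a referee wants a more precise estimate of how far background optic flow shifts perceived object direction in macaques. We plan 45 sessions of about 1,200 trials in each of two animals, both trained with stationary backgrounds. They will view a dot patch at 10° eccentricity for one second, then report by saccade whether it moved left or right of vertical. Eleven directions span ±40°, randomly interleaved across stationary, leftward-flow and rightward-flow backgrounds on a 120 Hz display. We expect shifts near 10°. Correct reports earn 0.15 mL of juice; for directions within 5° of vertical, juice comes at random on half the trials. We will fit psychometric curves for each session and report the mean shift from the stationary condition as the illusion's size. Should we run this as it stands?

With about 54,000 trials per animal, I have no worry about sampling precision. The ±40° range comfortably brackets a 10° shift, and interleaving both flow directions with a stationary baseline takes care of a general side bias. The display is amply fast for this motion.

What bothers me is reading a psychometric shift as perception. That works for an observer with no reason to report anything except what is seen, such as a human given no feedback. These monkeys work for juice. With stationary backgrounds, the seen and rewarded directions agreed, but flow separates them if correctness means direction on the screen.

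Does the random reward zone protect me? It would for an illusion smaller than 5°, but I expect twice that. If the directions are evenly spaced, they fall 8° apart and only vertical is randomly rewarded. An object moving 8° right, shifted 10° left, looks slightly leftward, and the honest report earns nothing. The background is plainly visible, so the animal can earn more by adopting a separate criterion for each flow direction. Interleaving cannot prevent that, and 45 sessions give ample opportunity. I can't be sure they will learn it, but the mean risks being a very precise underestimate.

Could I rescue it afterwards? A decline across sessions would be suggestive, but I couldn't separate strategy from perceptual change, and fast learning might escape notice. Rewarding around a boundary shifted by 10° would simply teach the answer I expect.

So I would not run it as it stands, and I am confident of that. I need to know what would hold an honest criterion in place for 45 sessions. Random juice can't, since it pays equally for any answer. However wide I make that zone, the scored flow trials beyond it still nudge the animal toward physical vertical, and no reward pushes back. If I score none of them, the background announces that effort is pointless on two thirds of trials. So I want feedback that demands care but agrees, on average, with what the animal already sees.

I can get that by letting its choices locate the boundary before it has learned to compensate. From the first flow session, I would update a joint fit after each trial, with a decision bias common to all backgrounds and a separate perceptual shift for each flow, taking the stationary shift as zero. Priors near the expected shifts, uncertain by 5 to 10°, would steady the early estimates while allowing them to move. Juice would follow the estimated perceptual boundary alone, so a side habit loses reward and opposing the illusion gains nothing.

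I would report the mean of those shifts after checking that they do not decline across sessions. Stability would be reassuring, though the estimate still assumes that decision bias is shared across backgrounds.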